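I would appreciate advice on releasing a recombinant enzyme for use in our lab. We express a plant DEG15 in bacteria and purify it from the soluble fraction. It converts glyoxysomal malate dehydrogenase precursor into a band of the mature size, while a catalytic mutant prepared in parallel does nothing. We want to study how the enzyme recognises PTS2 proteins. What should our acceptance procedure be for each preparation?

Your only substrate is malate dehydrogenase, whose precursor has an unusually vulnerable junction. Unrelated proteases can cut it correctly, as can DEG15 working as a general protease. The mutant shows that DEG15 does the cutting, but cannot show that the cutting is specific. Base acceptance on thiolase and glyoxysomal citrate synthase instead.

1. Translate both precursors with a radiolabel, along with malate dehydrogenase as a simple proteolysis control. Spin out aggregates at 50,000 × g for 20 minutes.
2. Purify the enzyme on the day and inspect it on a gel. It appears to digest itself, deteriorating overnight at 4°C and again after size exclusion.
3. Add 10 µL of enzyme to 10 µL of substrate. Set up one series with 2 mM calcium plus calmodulin and another with 2.5 mM EDTA/EGTA. Incubate at 30°C for three hours and overnight.
4. Resolve the products beside buffer-only reactions, mutant reactions and mature size markers. If available, include plant-derived dimer to verify that the substrates are cleavable and to set numerical thresholds.
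5. Separately, incubate enzyme with 0.13% β-casein at 30°C and sample at 0, 4 and 24 hours. Casein breakdown indicates general protease activity.
6. Accept the preparation only when thiolase and citrate synthase both give discrete mature-sized products that the negative controls lack. Inhibition by chelators is further support. Reject it if only malate dehydrogenase is processed.

You may have to reject every bacterial preparation, even with calcium and calmodulin present, possibly because folding is incomplete. In that event, keep the standard and study recognition by complementing a deg15 knockout plant. Preserve each variant's peroxisomal targeting signal, blot for precursor and mature thiolase and malate dehydrogenase, and verify that inactive variants accumulate as protein.

The evidence is limited to one bacterial system and lacks a successful recombinant positive control, so validate these reaction conditions before making them routine.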